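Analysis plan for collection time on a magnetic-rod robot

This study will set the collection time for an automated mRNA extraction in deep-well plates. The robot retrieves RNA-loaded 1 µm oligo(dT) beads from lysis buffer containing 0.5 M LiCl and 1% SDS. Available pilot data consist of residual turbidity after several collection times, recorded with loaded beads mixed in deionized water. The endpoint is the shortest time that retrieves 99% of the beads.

The endpoint will be estimated from new runs in lysis buffer. The water data will be excluded because, contrary to salt-screening expectations, loaded beads can form quickly collected agglomerates of around 3–6 µm within minutes despite mixing, whereas SDS lysis buffer keeps them near 1.1 µm. Feed will be probe-sonicated before each run, then sized immediately and every five minutes, highest concentration first. Because this behavior may vary between products, microscopy will verify single beads. Runs with drifting size will be repeated. Retrieval will be calculated as 1 − (residual concentration/initial concentration).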